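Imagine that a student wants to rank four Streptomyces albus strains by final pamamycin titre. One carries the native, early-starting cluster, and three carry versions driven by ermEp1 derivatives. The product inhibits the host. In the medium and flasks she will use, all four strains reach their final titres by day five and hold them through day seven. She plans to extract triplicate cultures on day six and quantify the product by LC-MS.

Most people would begin by comparing the mean titres from that one extraction.

Question 1. When can that comparison mislead?

It misleads when strains are caught at different stages of production. In a heterologous host making a self-toxic product from an early-starting cluster, ermEp1 derivatives can make production begin later and last longer, although the reason is unknown. An extraction at the parent's peak can then undervalue a strain that is still producing. With unknown kinetics, a time course should come first.

Question 2. Which detail settles the matter for this student?

Every strain is on a stable plateau from day five to day seven under her conditions. On day six none is still accumulating product and none has begun losing it. Any difference in starting time no longer affects the measurement.

Question 3. What should she do?

Extra sampling days would tell her nothing more about final titre. She should start from matched inocula, extract once on day six, and rank the means, taking the spread among replicates into account.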